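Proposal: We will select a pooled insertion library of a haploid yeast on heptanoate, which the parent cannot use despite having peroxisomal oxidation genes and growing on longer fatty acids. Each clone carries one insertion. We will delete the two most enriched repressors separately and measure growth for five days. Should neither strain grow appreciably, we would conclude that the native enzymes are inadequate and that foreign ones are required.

Review: The candidates are chosen by their advantage over an arrested population, and then judged one at a time. That kind of selection can richly reward marginal growth, while leaving unseen any trait that takes two changes.

Two poor deletion strains would therefore not establish that enzymes are missing. Each might leave another part of the pathway repressed. In yeast this is only a suspicion, drawn from one bacterial pair whose mechanism is unconfirmed.

Please allow that even a dominant hit may need a modestly enriched partner whose own deletion does nothing. Screen neighbouring chain lengths and glucose, and choose the partner by strong enrichment on related acids only. Since yeast generally lacks operons, use the known targets of homologues to look for complementary steps. Build the double with both singles at the outset, and compare all three with the parent. If combined repression is the obstacle, the double should clearly outgrow the others.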